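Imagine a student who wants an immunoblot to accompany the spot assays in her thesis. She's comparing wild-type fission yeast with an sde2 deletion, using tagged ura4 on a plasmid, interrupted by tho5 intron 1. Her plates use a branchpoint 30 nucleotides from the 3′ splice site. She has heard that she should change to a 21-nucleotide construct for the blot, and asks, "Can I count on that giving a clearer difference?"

Yes, she can. For this intron and this deletion, that is known to work. Her plate construct gives so little spliced product, even in wild type, that the defect is hard to see on a membrane. At 21 nucleotides both strains grow without uracil, but the protein difference stands out. She should run both strains with spacings of about 12, 21 and 30, using the shortest to confirm detection. If she adds RT–PCR, 21 is the place to begin. In the chapter, she should show growth at 30 and protein at 21.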